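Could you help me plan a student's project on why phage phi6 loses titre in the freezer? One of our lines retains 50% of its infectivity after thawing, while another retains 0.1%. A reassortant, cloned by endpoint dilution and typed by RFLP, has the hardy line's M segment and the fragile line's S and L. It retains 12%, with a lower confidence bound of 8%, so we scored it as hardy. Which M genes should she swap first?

Sequence the lysate you froze and retest fresh subclones before she swaps anything. Her whole project rests on M, yet an endpoint well can receive several phages, and RFLP can overlook a sizeable second population.

Your numbers allow this. The hardy share needed is (observed − low)/(high − low), which at your lower bound is (8 − 0.1)/(50 − 0.1), or about 16%. A minority carrying the hardy S or L could supply nearly all the survivors.

1. Sequence S, M and L from that lysate and both parental stocks. Look for both alleles at several sites along a segment, and note any new mutations. Use deep sequencing if possible, because 16% is borderline for Sanger.
2. Type known parental mixtures to find each segment's detection limit. A clean result excludes this explanation only if the limit is clearly below 16%.
3. Plaque-purify several subclones, then genotype and freeze each. Disagreement suggests a mixture.
4. Test independent and reciprocal reassortants, since subclones inherit their founder's mutations.

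If survival still follows M, she can start dividing it into genes.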